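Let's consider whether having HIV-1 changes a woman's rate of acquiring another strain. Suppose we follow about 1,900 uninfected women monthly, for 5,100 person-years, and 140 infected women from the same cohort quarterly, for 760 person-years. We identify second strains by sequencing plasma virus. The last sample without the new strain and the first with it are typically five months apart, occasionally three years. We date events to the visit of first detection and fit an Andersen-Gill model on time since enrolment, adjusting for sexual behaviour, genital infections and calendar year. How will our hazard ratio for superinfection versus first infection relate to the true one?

Our hazard ratio should be close to the true one for infections that establish a strain detectable in plasma.

The feature we need to weigh is the unequal delay in dating events. We record a first infection roughly half a month after it becomes detectable, but a superinfection typically about two and a half months after, and occasionally a year or more. We therefore credit superinfected women with some time at risk that they did not really have.

That extra time is small. If we see, for illustration, 20 superinfections with an average delay of four months, we add about seven person-years to 760, lowering the rate by roughly 1%. The events themselves are still counted, apart from the few that arise too near the end of follow-up to be sampled.

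Late dating also places each event in a later risk set, with later covariate values. For this to matter, background incidence or the women's behaviour would have to change sharply over a few months. With follow-up averaging more than five years per infected woman, and trends generally unfolding over years, we expect little distortion, and the rare three-year gaps affect too few events to dominate.

By comparison, 20 events would give us a 95% confidence interval spanning roughly 1.6-fold in either direction. We can read the estimate at face value, with its precision set mainly by the number of superinfections.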